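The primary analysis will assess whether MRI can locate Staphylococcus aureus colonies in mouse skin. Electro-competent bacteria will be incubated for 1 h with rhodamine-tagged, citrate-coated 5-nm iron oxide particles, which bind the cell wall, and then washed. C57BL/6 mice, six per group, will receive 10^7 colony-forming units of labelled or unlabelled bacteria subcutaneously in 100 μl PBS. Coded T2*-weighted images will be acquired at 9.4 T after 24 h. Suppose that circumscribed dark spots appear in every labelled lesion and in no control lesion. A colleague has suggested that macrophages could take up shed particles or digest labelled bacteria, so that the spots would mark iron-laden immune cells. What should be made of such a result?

Your colleague is right that T2* contrast reports iron regardless of which cell holds it, and some label will be inside phagocytes by 24 h. To mislead you about location, though, most of that iron would have to leave the bacteria behind and collect elsewhere, or the infection would have to clear while the iron remained.

Neither is likely at this dose and time. A subcutaneous inoculum of 10^7 S. aureus normally produces a compact, developing abscess that still contains abundant live bacteria after a day. Washing removes most free particles, so the iron starts where the bacteria are. The early infiltrate is mainly neutrophils, which gather in and immediately around the bacterial mass, as do the macrophages that arrive. A phagocyte that takes up label there generally sits within a few imaging voxels of the colony, and often in the same one. A little iron may drain towards a lymph node, but that would not create a circumscribed spot within the lesion. The concern would carry more weight after several days, when division has diluted the label and iron-laden cells may outlast the infection.

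Bleeding, pus or injected air could also darken a T2* image. However, the unlabelled group receives the same injection and infection, so the absence of spots in all six controls argues strongly against those explanations.

I would take the result as good evidence that MRI locates the labelled S. aureus focus in skin at 24 h. It would not show that every particle remains on a living bacterium, and spot size would not give a bacterial count or an exact colony boundary, because the signal loss extends beyond the iron. Rhodamine fluorescence alongside a bacterial stain in sections would show how the label is shared between bacteria and phagocytes, but the localisation claim stands as planned.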